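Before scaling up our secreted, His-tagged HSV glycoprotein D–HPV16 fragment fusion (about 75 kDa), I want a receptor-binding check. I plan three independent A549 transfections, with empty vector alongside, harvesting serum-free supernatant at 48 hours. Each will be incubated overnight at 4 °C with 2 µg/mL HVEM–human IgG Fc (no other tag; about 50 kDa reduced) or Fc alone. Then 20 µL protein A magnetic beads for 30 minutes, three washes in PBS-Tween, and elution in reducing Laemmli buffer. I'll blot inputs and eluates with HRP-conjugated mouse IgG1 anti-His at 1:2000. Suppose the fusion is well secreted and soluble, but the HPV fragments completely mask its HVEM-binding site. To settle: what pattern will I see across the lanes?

The fusion is secreted and soluble, so anti-His will detect it in the inputs whether or not it binds receptor. To reach an eluate, it must be carried onto protein A by HVEM–Fc. With its binding site completely masked, it will stay in the supernatant, and three washes should remove nearly all carryover.

Could the bait itself give a misleading band? The eluates will contain plenty of HVEM–Fc or Fc, but neither has a His tag, and the directly conjugated antibody needs no secondary that might cross-react with human Fc. Any protein A released into the Laemmli buffer binds mouse IgG1 only weakly. Even a faint trace from these sources would also appear in the empty-vector eluates and should run below the fusion, so it would not be mistaken for binding.

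In all three transfections, I should therefore see a band at about 75 kDa in the fusion inputs and none in the empty-vector inputs. All eluates will be essentially blank, with HVEM–Fc recovering no more fusion than Fc alone.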